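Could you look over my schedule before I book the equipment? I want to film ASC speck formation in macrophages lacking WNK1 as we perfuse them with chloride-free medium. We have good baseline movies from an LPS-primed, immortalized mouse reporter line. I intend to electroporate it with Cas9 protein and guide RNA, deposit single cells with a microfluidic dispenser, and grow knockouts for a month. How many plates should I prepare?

Extra plates are unlikely to help. Your cells have a working NLRP3 inflammasome, and losing WNK1 worsens the ion loss that activates it. However you deliver Cas9, nulls will probably die during that month, leaving wild types and heterozygotes, whose remaining allele still restrains NLRP3.

A parent lacking NLRP3, ASC or caspase-1 should give around one null per five clones, but you want the pathway intact. I would therefore delete the gene just before filming.

1. Immortalize macrophages from homozygous floxed Wnk1 mice carrying CreERT2.
2. Introduce your reporter and expand the cells while they still have WNK1.
3. Give 4-hydroxytamoxifen for 48 hours, choosing the dose by WNK1 immunoblot.
4. Prime and film the population promptly, without cloning, beside identically treated CreERT2 cells with unfloxed Wnk1. Include propidium iodide to follow death.

Primary macrophages from homozygous floxed LysM-Cre mice are another option. The loss during cloning rests on sparse, indirect evidence, so you could test it by sequencing an electroporated pool over time to see whether disruptive alleles decline.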